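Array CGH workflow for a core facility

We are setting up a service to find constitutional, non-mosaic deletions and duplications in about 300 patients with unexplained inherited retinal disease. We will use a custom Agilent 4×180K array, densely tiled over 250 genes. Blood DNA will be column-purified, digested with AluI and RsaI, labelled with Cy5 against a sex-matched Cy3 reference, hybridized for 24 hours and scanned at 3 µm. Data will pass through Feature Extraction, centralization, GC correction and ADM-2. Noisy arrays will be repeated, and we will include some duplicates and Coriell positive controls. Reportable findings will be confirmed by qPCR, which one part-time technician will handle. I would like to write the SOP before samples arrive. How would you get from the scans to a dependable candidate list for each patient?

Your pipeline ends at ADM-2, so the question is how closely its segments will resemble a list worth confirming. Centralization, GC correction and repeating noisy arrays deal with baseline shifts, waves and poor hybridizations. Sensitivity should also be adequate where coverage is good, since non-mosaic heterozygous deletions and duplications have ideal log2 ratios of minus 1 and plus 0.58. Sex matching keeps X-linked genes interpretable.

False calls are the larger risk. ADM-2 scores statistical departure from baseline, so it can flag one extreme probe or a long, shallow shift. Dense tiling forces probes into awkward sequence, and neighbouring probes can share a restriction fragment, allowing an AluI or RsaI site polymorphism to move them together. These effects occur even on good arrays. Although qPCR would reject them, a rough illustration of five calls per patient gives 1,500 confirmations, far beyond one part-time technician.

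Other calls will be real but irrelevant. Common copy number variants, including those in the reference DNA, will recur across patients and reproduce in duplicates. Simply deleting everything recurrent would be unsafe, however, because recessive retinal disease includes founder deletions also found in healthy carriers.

Those calls can simply be annotated, but which filter removes artefacts without losing small variants? ADM-2 scores grow with shift times the square root of probe count, so fifty probes at 0.35 outscore a true two-probe deletion. Higher thresholds or probe minimums risk discarding single-exon events, and your controls would probably hide the loss. Large Coriell variants pass every setting, duplicates can agree by both missing a variant, and qPCR tests only what was called.

I would call at threshold 6, with Fuzzy Zero off, keeping intervals of at least two probes with an absolute mean above 0.3. Then require a third of the probes, and two in a three-probe call, to approach single-copy values, starting at +0.5 or −0.8. Review the profiles by eye before qPCR.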